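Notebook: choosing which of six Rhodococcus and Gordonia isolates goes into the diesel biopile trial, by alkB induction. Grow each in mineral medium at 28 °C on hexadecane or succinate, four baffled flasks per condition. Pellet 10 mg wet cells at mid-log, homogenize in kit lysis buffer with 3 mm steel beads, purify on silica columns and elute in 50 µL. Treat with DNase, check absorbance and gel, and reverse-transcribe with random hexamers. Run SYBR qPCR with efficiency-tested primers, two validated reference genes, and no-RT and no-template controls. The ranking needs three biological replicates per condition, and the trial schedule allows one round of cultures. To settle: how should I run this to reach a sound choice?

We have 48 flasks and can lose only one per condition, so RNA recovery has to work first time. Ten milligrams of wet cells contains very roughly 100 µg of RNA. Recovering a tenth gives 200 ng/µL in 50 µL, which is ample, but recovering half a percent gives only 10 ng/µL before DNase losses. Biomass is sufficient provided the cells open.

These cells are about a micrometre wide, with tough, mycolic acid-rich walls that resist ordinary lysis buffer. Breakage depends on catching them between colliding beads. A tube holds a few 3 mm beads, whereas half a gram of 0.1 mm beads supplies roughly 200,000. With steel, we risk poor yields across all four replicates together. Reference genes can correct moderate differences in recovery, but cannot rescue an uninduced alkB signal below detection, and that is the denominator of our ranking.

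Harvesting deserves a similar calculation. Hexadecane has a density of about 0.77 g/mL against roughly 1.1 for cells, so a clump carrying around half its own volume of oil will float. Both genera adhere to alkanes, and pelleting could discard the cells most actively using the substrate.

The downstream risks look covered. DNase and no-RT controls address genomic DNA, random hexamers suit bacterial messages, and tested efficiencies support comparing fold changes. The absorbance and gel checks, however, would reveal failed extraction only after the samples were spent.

So what would open these cells and also leave the RNA intact? More force might raise the yield, but it risks heating and shearing, and degradation that differs between isolates could distort the ranking. Lysozyme avoids that force. The waxy envelope restricts its access to the peptidoglycan, so a brief, dilute treatment may do little, and a large excess with a long incubation has a better chance. That needs confirming on a gel, because fragmented RNA still gives a good absorbance reading.

I would make two changes. First, replace the steel beads with concentrated lysozyme, starting at about 40 mg/mL for an hour at 37 °C, followed by the kit buffer and column. Before the single culture round, confirm adequate yield and distinct 23S and 16S bands on spare biomass from all six isolates. Second, harvest both conditions by rapid filtration to keep the floating cells.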